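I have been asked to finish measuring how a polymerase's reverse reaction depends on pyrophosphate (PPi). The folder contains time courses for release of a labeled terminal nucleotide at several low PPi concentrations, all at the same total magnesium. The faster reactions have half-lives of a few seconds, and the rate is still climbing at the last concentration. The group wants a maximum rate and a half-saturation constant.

Most people would stop near 5 mM PPi, the rough solubility limit with magnesium, and extrapolate. That would leave me guessing at the plateau. But the solid takes around 30 seconds to form, and my reaction should be nearly over by then.

I will put PPi in with magnesium-free enzyme–DNA, after checking that it cannot bind without metal. The starting solution will contain Mg²⁺ and the matching unlabeled dNTP, about 20 µM, to stop label returning to the primer. I will titrate to about twice Kd,app and fit k = kmax[PPi]/(Kd,app + [PPi]).

Should I adjust for the magnesium that PPi ties up? I should not if another step is much slower than chemistry. Rates can then stay hyperbolic almost up to equal PPi and total Mg²⁺, and an occupancy factor would distort them.

This has little testing across enzymes, so I will time the clouding myself and confirm that several half-lives precede it. Late stalling would suggest precipitate, while falling early rates would call for a repeat with extra Mg²⁺. I will label both constants apparent.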